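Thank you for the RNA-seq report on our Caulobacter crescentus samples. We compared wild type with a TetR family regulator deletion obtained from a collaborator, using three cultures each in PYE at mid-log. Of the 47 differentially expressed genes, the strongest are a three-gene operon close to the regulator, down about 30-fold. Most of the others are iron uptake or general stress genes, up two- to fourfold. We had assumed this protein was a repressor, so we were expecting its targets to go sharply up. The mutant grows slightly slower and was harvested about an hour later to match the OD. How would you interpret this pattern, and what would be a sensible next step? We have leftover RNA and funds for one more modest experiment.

My first suspicion is that the deletion itself has damaged expression of the neighbouring operon. TetR genes often sit very close to their targets, so a deletion can remove part of a divergent promoter, or have a polar effect on genes running in the same direction. A 30-fold drop next door is therefore still compatible with your protein being a repressor.

The next possibility is that it really activates the operon, as some TetR proteins do, or represses something that inhibits it. A secondary mutation or a difference between your wild type and the collaborator's parent is also possible. I would put little weight on the iron and stress genes for now, since modest changes there often accompany slower growth or different harvest times.

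Before spending anything, ask the collaborator for the exact deletion boundaries, whether a marker remains, and which parent they used, particularly NA1000 versus CB15. Then inspect the existing reads across the locus, comparing the boundaries with where the wild-type operon transcript begins. Allow for the promoter lying upstream of that point, and Sanger sequence the junction and intergenic region.

I would spend the funds on complementation. Supply the regulator from its own promoter on a low-copy plasmid, or integrate it at the xylose or vanillate locus. Compare that strain with the mutant and its true parent, both carrying empty vector, using three cultures each at matched OD and with the same inducer if needed. Run RT-qPCR for the regulator, two operon genes, one iron gene and two reference genes that were stable in the RNA-seq. Your leftover RNA is ideal for validating the primers.

If the operon recovers, the regulator promotes its expression, although showing direct activation would need binding data. If it stays low despite regulator expression, a local defect is likely, and I would rebuild the mutant with an early stop codon or a small in-frame deletion well clear of the operon's promoter.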